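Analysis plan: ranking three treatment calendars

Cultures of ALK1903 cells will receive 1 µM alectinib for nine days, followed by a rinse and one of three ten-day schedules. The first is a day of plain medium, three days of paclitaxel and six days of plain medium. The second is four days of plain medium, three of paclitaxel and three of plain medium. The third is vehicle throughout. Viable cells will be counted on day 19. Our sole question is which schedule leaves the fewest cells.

The schedules will be compared directly by their final counts. ALK phosphorylation remains low in these persisters a day after alectinib is removed, which matters when a study claims that a second drug works with ALK active. This study asks only which schedule leaves fewer cells. Anything carried over from alectinib is part of the schedule being judged, so no phosphorylation measurement is needed.

1. We will run four independent experiments, each started from a separate culture, with three wells per schedule. All wells will be seeded at the same density, low enough to leave room for regrowth.

2. Wells will be assigned to schedules at random before alectinib treatment, so that plate position does not favour any arm.

3. On day 9, every well will receive the same rinse. Later medium changes will fall on the same days in all arms, with solvent matched, so that handling losses are comparable. Both paclitaxel arms will use the same concentration.

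4. On day 19, a person unaware of the assignments will count viable cells by dye exclusion. Wells will be excluded only for contamination or a recorded handling error.

5. Replicate wells will be averaged to give one value per schedule per experiment. We will analyse log(mean count + 1), with schedule as the factor of interest and experiment as a block.

6. All three pairwise differences will be estimated with Tukey-adjusted 95% confidence intervals and converted back to fold differences. The values from each experiment will be plotted alongside them.

7. Each arm will be described by its drugs and timing. We will select the schedule with the lowest count if its intervals against both others exclude a ratio of one. Otherwise, we will carry it forward together with any schedule from which it cannot be distinguished.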